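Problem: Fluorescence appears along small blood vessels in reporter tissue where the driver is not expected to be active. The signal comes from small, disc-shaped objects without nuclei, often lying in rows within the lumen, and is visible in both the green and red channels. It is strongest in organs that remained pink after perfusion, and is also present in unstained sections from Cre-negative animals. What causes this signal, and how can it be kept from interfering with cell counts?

This is autofluorescence from red blood cells left behind by incomplete perfusion. Anucleate discs lined up inside vessels are erythrocytes, and pink organs are those that retained blood. Their broad fluorescence, which aldehyde fixation increases, appears in both channels, and its presence in unstained Cre-negative tissue excludes both Cre activity and antibody background.

The best prevention is better perfusion. Start while the heart is still beating, open the right atrium, and flush through the left ventricle with about 20 to 30 mL of PBS containing 10 U/mL heparin, at 5 to 10 mL per minute for an adult mouse. Switch to fixative only once the liver is pale and the outflow is clear. Flush the lungs through the right ventricle, and avoid glutaraldehyde and prolonged postfixation.

For existing sections, try a quencher designed for red cells, such as TrueVIEW, or 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes. Test a spare section first, because quenchers can dim the reporter and Sudan Black adds far-red background. If that fails, detect the reporter chromogenically after blocking endogenous peroxidase.

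When counting, require a DAPI-positive nucleus within each cell, checking z-stacks where objects overlap. Exclude objects that also glow in an unused channel, and set thresholds on Cre-negative sections imaged with identical settings.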